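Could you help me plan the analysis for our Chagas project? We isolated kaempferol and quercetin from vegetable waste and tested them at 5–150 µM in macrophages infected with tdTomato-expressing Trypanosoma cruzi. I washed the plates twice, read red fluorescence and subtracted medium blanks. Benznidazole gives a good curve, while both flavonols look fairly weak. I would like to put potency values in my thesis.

Count stained amastigotes before calling either compound weak. Both are flavonol aglycones, a class that can produce red-channel background in macrophages at tens of micromolar. Washing and blanks may not remove it, so parasite loss can be hidden. The evidence is limited and comes from related flavonols in Leishmania cultures, so check your own system.

1. Repeat the dilutions on chamber slides, including vehicle and benznidazole. Fix, stain with Giemsa, and examine 200–500 macrophages per culture.
2. Calculate an index by multiplying the percentage infected by the average amastigote number per infected cell. Obtain your IC50s by nonlinear regression of 100 × (1 − treated index/vehicle index).
3. Expose uninfected macrophages to each concentration, then wash and read them. Keep fluorescence results only where these stay within vehicle variation and infected wells show no rise with dose.
4. Determine host CC50s over the same period and include CC50/IC50 in your thesis.

Benznidazole should agree across both readouts, but its good curve says nothing about light from your flavonols.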